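Months after one gene therapy dose, a macaque can still be making a working antibody whose binding regions come from a mouse. Experience with HIV antibodies, which are often rejected within weeks, predicts otherwise. Those antibodies may be misleading examples because they are exceptionally mutated.

In pollutant analysis, copper is added to extracts to remove sulfur. Fine powder also breaks down several pesticides, so chemists expect heavy losses with granules. In solvent, properly rinsed granules leave most of each intact, probably because less metal is exposed.

The mechanisms are unrelated, but the mistake is shared: a rate belonging to the best-known members of a category is assigned to the rest.

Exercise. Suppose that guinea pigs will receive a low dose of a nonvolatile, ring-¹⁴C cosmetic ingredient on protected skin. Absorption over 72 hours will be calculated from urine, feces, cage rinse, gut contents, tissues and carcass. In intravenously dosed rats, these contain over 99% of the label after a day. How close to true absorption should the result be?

Solution. The assurance of completeness comes from a different species, route and duration. Injected rats correspond to the HIV antibodies and the powder, and the rate being borrowed is their near-zero conversion of label to gas. If guinea pigs convert more, the sum will fall below true absorption and make exposure look safer than it is. The analogy cannot tell us whether they do, so expect a lower bound.

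Mice give grounds for suspicion. Negligible ¹⁴CO₂ in rats does not carry over to them, even with a nonvolatile, ring-labelled compound. At a low dermal dose they can exhale about a quarter of absorbed label, exceeding what oral mouse data imply. This thinly documented, unexplained effect supplies no correction factor.

To settle the matter, run a matching 72-hour guinea pig pilot in sealed flow-through chambers. Use two isopropanol traps followed by two 1 N sodium hydroxide traps, kept on ice and renewed at 4, 8, 12 and 24 hours, then daily. Count exhaled label as absorbed, and keep trapping unless it proves negligible.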